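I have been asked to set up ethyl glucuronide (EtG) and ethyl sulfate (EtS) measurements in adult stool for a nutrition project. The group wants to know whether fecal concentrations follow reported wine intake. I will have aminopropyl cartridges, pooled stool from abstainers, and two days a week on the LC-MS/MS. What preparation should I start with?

Ordinarily I would elute with methanolic ammonia, but its success on standards hides large interferences with meconium. Stool might behave similarly, so I'll test the meconium sequence, hexane steps included. Ammonia in acetonitrile goes first, since in hands-on meconium work it takes EtS and leaves EtG and impurities attached. Then 1% formic acid in methanol strips impurities, and 3% brings off EtG. My calibrators will be made in blank stool. I'll process spiked stool alongside spiked meconium, examine all fractions for both analytes and interferences, and proceed only with comparable recovery and cleanliness.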